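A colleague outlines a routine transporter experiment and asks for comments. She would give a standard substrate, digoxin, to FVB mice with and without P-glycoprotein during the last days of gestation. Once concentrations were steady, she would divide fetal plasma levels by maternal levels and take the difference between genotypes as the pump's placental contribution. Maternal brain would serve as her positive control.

Replace digoxin with paclitaxel before dosing any animals. In FVB mice at this stage, digoxin's fetal ratio is nearly the same with or without P-glycoprotein, while paclitaxel's is several times higher without it. Her positive control would make the mistake more convincing, since digoxin's brain-to-plasma ratio climbs around fortyfold in these knockouts. She would see an apparently sound experiment and conclude, wrongly, that the placental pump does little.

The comparison of genotypes should stay. Knockout litters need two knockout parents, as the barrier is made of fetal tissue. Gestational ages must also match, because the paclitaxel effect grows from about threefold on day 15.5 to seven- or eightfold on day 17.5.

For dosing, she can dilute Taxol with water to 3.51 mM paclitaxel and deliver 1.0 µL/h subcutaneously for 48 hours. Her assay should quantify 0.2 ng/mL, since wild-type fetal plasma holds only a few percent of the maternal concentration. I recommend approving the experiment with paclitaxel as its placental probe.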